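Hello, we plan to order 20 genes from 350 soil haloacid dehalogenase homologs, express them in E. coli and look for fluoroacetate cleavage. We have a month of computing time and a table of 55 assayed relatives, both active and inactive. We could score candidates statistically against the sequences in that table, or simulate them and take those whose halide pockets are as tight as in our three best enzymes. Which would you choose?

The second option asks one small region, calibrated on three examples, to speak for the entire protein. A handful of good performers will always have something in common, but it needn't be what makes them good, especially if distant residues help to decide the outcome. With pocket width as your filter, you would probably pay for tight-pocketed enzymes that only dechlorinate, while leaving active ones unordered.

So use the table. Halide-pocket compactness in molecular dynamics doesn't tell defluorinators from nondefluorinators in this family. Nor do they fall into separate branches of the tree. Residues beyond the active site matter, particularly in the C-terminal tail, and a full-length sequence model can take them into account.

Make a structure-aware alignment of all 405 sequences, keep the termini, drop invariant columns and one-hot encode the rest. Train a 1,000-tree random forest on the 55, tuning it by cross-validation. Hold out whole sequence clusters too, because near-duplicates flatter the accuracy, and compare it with simply copying the nearest assayed homolog's label. If neither predicts well, choose for diversity.

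Otherwise, I'd give about 16 slots to varied high scorers, preferably above 0.8, and four to lower scores. The method has had little prospective testing, and those four will help to show whether it is missing anything.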